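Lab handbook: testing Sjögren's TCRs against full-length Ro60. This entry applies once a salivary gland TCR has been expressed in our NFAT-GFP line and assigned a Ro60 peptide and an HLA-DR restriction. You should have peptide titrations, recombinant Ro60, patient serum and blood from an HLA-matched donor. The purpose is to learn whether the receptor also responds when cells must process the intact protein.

Measure how much of the unloaded signal is HLA-dependent, and compare dendritic cells with weaker presenters. Dendritic cells express Ro60 and may display it unaided, so ranking by fold increase can eliminate an autoreactive receptor. Steps 1 and 4 matter most.

1. Prepare dendritic cells and monocytes or PBMCs from one donor. Dendritic cells are usually most sensitive, but the others may have cleaner baselines.
2. Preincubate Ro60 for an hour with purified, high-titer patient IgG, because complexes can greatly reduce the antigen needed. Start at final concentrations of 2 µg/mL protein and 20 µg/mL IgG, and titrate at that ratio.
3. Include reporter alone, unloaded presenters, free protein, patient IgG alone, protein with healthy IgG, complexes, cognate peptide and an irrelevant TCR. These separate recognition from reagent effects.
4. Give both unloaded and complex-loaded presenters anti-HLA-DR or isotype at 10 µg/mL. Blocking only loaded cells leaves the baseline unexplained.
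5. Load dendritic cells during overnight LPS maturation. Then culture 50,000 reporters overnight with 50,000 dendritic cells or monocytes, or 300,000 PBMCs, of which only a fraction present antigen.
6. Using percent GFP-positive cells, calculate loaded minus unloaded, and unloaded isotype minus unloaded blockade. Derive cutoffs from replicates and the irrelevant TCR to exclude noise.
7. Interpret both values. A blockable rise shows recognition of processed, added Ro60. A high, blockable baseline suggests endogenous presentation, so keep that TCR and judge loading on quieter presenters. GFP without presenters suggests tonic activity. Suspect poor processing of a peptide-only responder's epitope only when baselines are low and the complexes activate another reporter.
8. Before claiming an endogenous source, knock down Ro60 and test donors sharing only the restricting allele, since blockade cannot exclude alloreactivity or cross-reactivity.

Evidence on how often receptors behave this way is thin, so check each one.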